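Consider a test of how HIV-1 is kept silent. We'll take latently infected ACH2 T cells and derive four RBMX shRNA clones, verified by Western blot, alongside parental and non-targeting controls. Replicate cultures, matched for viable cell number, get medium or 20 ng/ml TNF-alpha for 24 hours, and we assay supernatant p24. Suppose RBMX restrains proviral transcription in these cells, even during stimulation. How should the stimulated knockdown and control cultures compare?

We expect the stimulated knockdown cultures to release more p24 than the stimulated controls. TNF-alpha activates NF-kappaB and drives transcription from the viral LTR in every culture, and removing a restraint that still operates during stimulation should yield more viral RNA, more Gag and more particles over 24 hours.

We might wonder whether the effect would be peculiar to ACH2, a clonal line with its own integration site and a TAR mutation that weakens the Tat response. That would matter if we were extending the result to patients' resting T cells. Here, though, our premise and prediction both concern ACH2, and knockdowns and controls share that background, so it cannot by itself create a difference between them. Agreement among four clones would also make a quirk of one subclone unlikely.

The prediction therefore stands. Parental and non-targeting cultures should show similar, strong induction over medium alone, and the RBMX knockdown clones should rise above both, probably by amounts that vary with the depth of knockdown.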